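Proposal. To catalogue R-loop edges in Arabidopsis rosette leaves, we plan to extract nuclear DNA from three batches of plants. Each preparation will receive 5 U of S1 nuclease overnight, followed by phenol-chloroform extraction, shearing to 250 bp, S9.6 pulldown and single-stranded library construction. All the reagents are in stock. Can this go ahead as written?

Review. One step carries two demands: the digest has to cut beside your target and leave the target fit for capture. Skill at the first says little about the second, and an enzyme that alters its target leaves you measuring the alteration.

S1 cuts readily opposite nicks, which makes it attractive for releasing hybrids. In this procedure, however, it gives displaced edges and less faithful strand-specific maps, perhaps by eating into the hybrid. Your catalogue would contain wrong coordinates and underrepresent real sites. Even ten-minute digests can misplace a junction.

Revise the digest to 5 U of mung bean nuclease in 100 µl, overnight at 37 °C. The two enzymes are not interchangeable: mung bean nuclease clears the displaced strand and severs the junctions while largely preserving the hybrid. That dose applies to TaKaRa enzyme, so with another supplier, titrate around it for sharp edges without loss of known peaks.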